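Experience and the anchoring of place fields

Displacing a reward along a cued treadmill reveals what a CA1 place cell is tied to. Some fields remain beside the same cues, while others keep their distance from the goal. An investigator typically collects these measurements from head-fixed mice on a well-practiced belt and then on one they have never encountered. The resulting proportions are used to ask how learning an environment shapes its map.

This contrast mixes unfamiliarity with order of exposure. A second environment sharing the first one's task may be mapped mainly relative to the goal, even after equal practice. Three measurements are therefore required: the first belt before any other is seen, the second at introduction, and the second after an equal number of laps. Reversion at the third measurement indicates novelty, whereas continued bias suggests history. The evidence is narrow, and laboratories differ for reasons still unknown, with spatial coding able to persist in virtual reality. Investigators should check the outcome on their own apparatus.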